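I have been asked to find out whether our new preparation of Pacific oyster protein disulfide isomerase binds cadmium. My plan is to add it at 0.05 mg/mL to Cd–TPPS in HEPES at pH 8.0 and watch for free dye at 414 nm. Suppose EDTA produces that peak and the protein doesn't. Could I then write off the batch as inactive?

I couldn't, because protein can shift the reagent's absorption maximum and may hide released dye. Evidence for that is thin, so I need my own check. I'll start with 0.1% SDS, which can suppress the shift better than smaller amounts, and scan cadmium-free TPPS with and without protein, each with and without SDS. Any change in the 414 nm peak should disappear with detergent. In SDS, my Cd–TPPS blank must also stay at 432 nm and EDTA must read positive. Since SDS may unfold the enzyme, I'll run calorimetry without dye or detergent before discarding the batch.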